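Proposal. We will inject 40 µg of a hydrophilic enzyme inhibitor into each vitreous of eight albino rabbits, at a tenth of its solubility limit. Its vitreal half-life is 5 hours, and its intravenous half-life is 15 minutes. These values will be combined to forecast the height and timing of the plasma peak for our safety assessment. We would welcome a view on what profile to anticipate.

Review. Many readers will wonder about precipitation in the eye, but your solution is too far below saturation for that to be likely.

My concern is that you have measurements for the two ends of a journey and none for the middle. The rate at which a substance vanishes from its starting point does not tell you how soon it turns up elsewhere. A slow middle leg delivers the same total over a longer period.

For your inhibitor, the unmeasured leg runs from vitreous to circulation. If it is instantaneous, expect a peak a little after one hour. If it is as slow as vitreal elimination, expect a broad peak near 8 hours, somewhat under half as high. Simply combining your two rates would then exaggerate the maximum while understating next-day exposure, and the assessment would declare the animals clear too soon.

Delays of this order can occur with rapidly cleared small molecules, probably through temporary holding in the eye, though no tissue has been identified. Other laboratories report early peaks, and neither of your datasets can say which you will get.

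Please present both forecasts, using the combined dose of 80 µg. For the delayed one, add a transit compartment with a starting rate of 0.14 per hour and vary it threefold in each direction, giving peaks from about 4 to 12 hours. Check them with plasma taken at 0.25, 0.5, 1, 2, 4, 6, 8, 12, 15, 24 and 30 hours. Keep the vitreal and systemic rates at their independent values while fitting the transit rate. Judge the models by their rise, peak and tail, because both predict the same total area.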